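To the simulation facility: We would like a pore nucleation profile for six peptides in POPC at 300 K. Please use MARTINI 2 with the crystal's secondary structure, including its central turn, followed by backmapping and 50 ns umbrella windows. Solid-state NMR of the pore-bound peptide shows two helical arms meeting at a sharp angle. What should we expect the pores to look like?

Your request resembles a troublesome kind, in which short runs inherit a starting shape and so appear more certain than they are. A hinge copied from a crystal can trap normally spanning helices in U shapes, inflating the free energy by tens of kJ/mol. Labs report this inconsistently, so check each new peptide's pore-bound shape against experiment.

The error requires the bend to be foreign to the real pore. Your NMR has already answered that: this peptide is sharply bent there, and a continuous helix would misrepresent it.

We will therefore keep the turn and run the standard three replicas with a bare membrane control. Expect bent peptides in the pore, quite possibly persisting after backmapping, and don't discard them as artefacts. The nucleation cost itself will have to come from the calculation.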